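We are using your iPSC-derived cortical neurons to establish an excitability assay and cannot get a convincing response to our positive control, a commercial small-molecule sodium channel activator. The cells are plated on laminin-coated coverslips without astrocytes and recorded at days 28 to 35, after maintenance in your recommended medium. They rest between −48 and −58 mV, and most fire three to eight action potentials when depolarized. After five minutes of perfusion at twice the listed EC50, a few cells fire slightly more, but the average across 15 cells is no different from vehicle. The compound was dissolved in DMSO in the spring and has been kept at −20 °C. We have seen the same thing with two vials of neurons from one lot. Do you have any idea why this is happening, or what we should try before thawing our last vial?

The likeliest explanation is that the neurons are still immature. At −48 to −58 mV, many sodium channels are inactivated, and extra sodium current can push cells into depolarization block instead of adding spikes. On any remaining coverslips, hold cells near −70 mV and compare rheobase and firing before and after drug, using 5 to 10 pA steps.

Next, the exposure may be inadequate. Listed EC50 values often come from a single channel subtype, and some activators, including veratridine, bind mainly to open channels. Check the subtype, then try three and ten times your concentration for ten minutes with repeated stimulation and matched DMSO. The stock may also have deteriorated, particularly if repeatedly thawed, so prepare it fresh.

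The quickest way to separate these is to measure late and tail sodium currents in voltage clamp, stepping from −90 to −10 mV. If the old stock increases them, the firing readout is the problem. If only fresh stock does, it was degradation. If neither does, try 10 to 30 nM ATX-II as your control.

Please keep the last vial until one control works, then plate it with astrocytes and record at six to eight weeks, which usually improves resting potentials and repetitive firing. Send us the lot number and some traces so we can check the lot too.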